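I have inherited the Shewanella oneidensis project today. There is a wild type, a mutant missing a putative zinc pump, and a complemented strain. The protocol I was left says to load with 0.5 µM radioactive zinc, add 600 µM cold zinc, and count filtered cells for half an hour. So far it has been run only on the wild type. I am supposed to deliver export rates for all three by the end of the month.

What will 600 µM do to the mutant? That cold zinc is a dose as well as a competitor. If it enters faster than the cells can export it, it could inhibit them or dilute the label inside. I would see slow release and blame all of it on the missing pump.

So my first job is to measure the concentration that halves growth, the IC50, for all three strains. I cannot borrow the wild type's value, since losing exporters can cut it over a hundredfold. I will start around a tenth of each IC50, provided that still greatly exceeds the tracer, and add doses on either side.

My other essential is total zinc per cell by ICP-MS, before and after every chase. The counter cannot see cold zinc piling up. Parallel cells loaded with enriched zinc-67 would give me both total metal and retained label.

A gentler chase lets more tracer keep entering. The fraction remaining is (Km + L)/(Km + L + U), with uptake constant Km, tracer L and chase U. If Km were 50 µM and I chased with 20 µM, about 70% would continue, and I would have to call my rate net efflux. I will run 100 µM EDTA alongside to suppress uptake without adding metal, though it may bring no gain.

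I will fit C(t) = C0 × exp(−kt) and take k × C0 as the initial rate. A fitted C0 above the measured load would inflate that, so I also want k, the fraction retained and an unchased control.

If label loss slows while total zinc soars, I will call that dose overload and step down. I cannot say total export fell, because tracer flux is total flux times the labeled fraction of the exportable pool. The evidence for this slowdown comes from one species, and my pump-bearing strains may show none. The dose series will tell me.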